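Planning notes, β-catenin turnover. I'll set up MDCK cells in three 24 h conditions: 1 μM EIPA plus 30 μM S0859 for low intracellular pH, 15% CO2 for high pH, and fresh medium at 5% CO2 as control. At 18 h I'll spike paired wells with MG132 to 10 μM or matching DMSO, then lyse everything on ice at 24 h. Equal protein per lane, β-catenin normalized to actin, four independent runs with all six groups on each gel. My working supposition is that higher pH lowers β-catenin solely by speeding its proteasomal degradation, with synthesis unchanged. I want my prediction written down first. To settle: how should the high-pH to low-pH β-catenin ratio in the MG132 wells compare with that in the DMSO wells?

I'm comparing two ratios, so I need to ask what fails to cancel between them. Vehicle and gel are matched, but the MG132 wells carry 18 hours of history before the block begins. If synthesis is equal and degradation stops, both conditions gain the same absolute amount over six hours, and an added amount doesn't cancel in a ratio. As a rough illustration, if high and low pH sit steadily at 0.5 and 1.0, adding 0.5 to each gives 1.0 and 1.5. The ratio rises from 0.50 to 0.67 while the absolute gap remains.

Could MG132 instead narrow the difference by erasing the pH shifts? It would have to override continuing CO2 exposure or transporter inhibition, and do so early enough to matter within six hours. It has no obvious direct action on either, so I think that unlikely. A BCECF reading under treatment conditions would confirm it.

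I also wonder whether the blot captures what accumulates. Much of MDCK β-catenin is stable and junctional, and some rescued protein will run higher as ubiquitin conjugates. Both could mute the change, but neither should reverse it, provided MG132 visibly raises the main band.

My written prediction is that the high-pH to low-pH ratio will be below 1 with DMSO and higher, meaning closer to 1, with MG132. I expect a larger fold increase at high pH and roughly equal absolute gains. Incomplete convergence would fit my supposition, whereas an unchanged ratio despite substantial accumulation would count against it.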